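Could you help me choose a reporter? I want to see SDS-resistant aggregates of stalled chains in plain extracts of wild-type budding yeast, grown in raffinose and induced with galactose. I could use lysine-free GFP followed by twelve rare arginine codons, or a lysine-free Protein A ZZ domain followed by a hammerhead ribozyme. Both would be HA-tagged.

Both designs ask a protein to give up every copy of one amino acid and otherwise carry on normally. Because different properties depend on the same residues, such edits often cost more than intended. Mutants of ATG2A made to stop it moving lipids, for instance, can also weaken its hold on membranes.

You intend to lose ubiquitylation sites, but with GFP you also lose abundance, possibly because the altered protein misfolds and is degraded. Your first reporter would probably acquire alanine-threonine (CAT) tails without showing aggregates in plain extracts, and you might decide that wild-type cells never form them.

Take the second. ZZ tolerates lysine removal and aggregates conspicuously when stalled on the cleaved message. Keep the ribozyme, since the trigger may contribute too. Change every lysine to arginine using yeast-preferred codons, and leave none in the tag or junctions. Clear lysates at about 1,000 g for five minutes, then blot the whole gel, including the stack. Look for a slow smear well above the tailed chains.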